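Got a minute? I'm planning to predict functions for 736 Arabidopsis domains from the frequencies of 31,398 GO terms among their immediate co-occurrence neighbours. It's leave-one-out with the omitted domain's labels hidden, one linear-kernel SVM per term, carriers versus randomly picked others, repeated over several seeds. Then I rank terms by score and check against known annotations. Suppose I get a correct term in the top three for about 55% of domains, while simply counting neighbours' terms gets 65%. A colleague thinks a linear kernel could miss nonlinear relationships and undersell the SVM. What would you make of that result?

You have 31,398 features and only 736 domains, so a linear boundary already has ample freedom to fit your training data. A nonlinear kernel would need enough examples to learn interactions between terms, and most terms will have only a handful of carriers. Besides, counting is itself a linear rule: it scores each term by that term's own frequency. A linear rule therefore already reaches 65%, and missing nonlinearity doesn't explain the gap. More likely, the SVMs are estimating too many weights from too few positives.

If the ten-point difference holds across seeds, I'd report that counting beats this SVM setup and use counting for the predictions.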